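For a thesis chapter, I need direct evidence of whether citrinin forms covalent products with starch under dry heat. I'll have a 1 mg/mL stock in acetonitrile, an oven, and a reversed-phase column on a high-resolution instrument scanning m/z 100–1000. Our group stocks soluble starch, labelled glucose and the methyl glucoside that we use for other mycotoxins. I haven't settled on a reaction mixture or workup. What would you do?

Be careful about inheriting a model from work on other compounds. A mimic earns its reputation with particular reaction partners, and a new partner can expose differences that never mattered before.

Citrinin does this to your group's methyl glucoside. The toxin is consumed, yet identifiable conjugates are absent or only just detectable, and the reason remains open. Your chapter could end up denying a reaction that starch does undergo.

Work with the starch, and digest it after heating. In triplicate, mix 100 mg with 100 µL water and 200 µL of your stock, alongside controls lacking either reactant. Let them evaporate overnight and heat uncapped at 140 °C for 60 minutes. Add 2 mL water and 100 µL heat-stable α-amylase, and incubate for 30 minutes at 95 °C. Mix 200 µL cooled supernatant with 800 µL acetonitrile, spin at 15,000 g for ten minutes, and dilute with water to 40% acetonitrile.

In positive electrospray, don't rely on the intact ester, which you may never see. The useful conjugates are lighter than citrinin plus sugar by both water and CO₂. Extract m/z 369.1544, 531.2072 and the more tentative 693.2600 within 5 ppm, expecting several isomers ahead of the citrinin peak.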